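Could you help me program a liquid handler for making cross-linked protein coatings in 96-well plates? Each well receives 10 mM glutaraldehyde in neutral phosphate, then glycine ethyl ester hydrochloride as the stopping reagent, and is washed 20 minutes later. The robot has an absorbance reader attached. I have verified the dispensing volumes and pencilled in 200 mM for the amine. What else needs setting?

Spend one plate on finding the amine concentration. Your reagent delivers equimolar chloride, so a larger dose could be slower. Lysine hydrochloride can color fastest around 50 mM, but that optimum is uncertain and may not transfer to your amine.

1. In uncoated wells, dispense replicates at 20, 50, 100, 150 and 200 mM under your run conditions. Use equal volumes and freshly pH-adjusted stock, and check that pH holds.
2. Include 50 mM supplemented with 150 mM NaCl. A lag toward the top dose suggests salt is involved.
3. Confirm a usable signal at 437 nm. Read every five minutes for half an hour, then at one and 24 hours, sealing against evaporation.
4. Subtract blanks and divide all wells by the endpoint the high doses share.
5. Program the dose that is furthest along at 20 minutes. Final color alone would miss a slow start.

Finally, verify that washed coatings stop changing. Some adducts are colorless, so confirm the ranking by measuring leftover aldehyde directly.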